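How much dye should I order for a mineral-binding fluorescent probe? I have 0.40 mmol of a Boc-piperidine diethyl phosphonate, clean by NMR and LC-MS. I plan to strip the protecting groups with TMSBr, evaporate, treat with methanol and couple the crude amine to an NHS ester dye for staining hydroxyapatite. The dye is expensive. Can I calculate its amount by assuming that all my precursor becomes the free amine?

Most people would run TMSBr alone, see one phosphorus peak and assume exactly that. However, the esters release two equivalents of ethyl bromide, which can alkylate your piperidine even at room temperature. The resulting tertiary amine cannot form the dye amide. Keeping base out is unreliable, because the anhydrous mixture may contain too little acid to protect the nitrogen, and evaporation comes too late.

Run the deprotection with both 3-mercaptopropyl silica and triethylamine in the flask. The base presumably helps the thiol intercept ethyl bromide, whereas base alone could increase alkylation. Experience is confined to one compound family and these quantities are starting points, so rehearse on a small fraction.

1. Calculate the grams of dry silica as substrate mmol times thiol equivalents, divided by loading. For your whole batch, four equivalents at 1.0 mmol/g means 1.6 g.
2. Add the substrate, 1.6 mmol of triethylamine and enough dry acetonitrile to stir freely under nitrogen.
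3. Cool to 0 °C, drip in 3.2 mmol of TMSBr and let the slurry reach room temperature.
4. Monitor quenched samples by LC-MS until the Boc group and both esters are gone, allowing up to about two days. Add more TMSBr if progress stops, since silica consumes some.
5. Filter, rinse with acetonitrile and evaporate. Stir the residue in aqueous methanol for an hour. Wash the silica with aqueous methanol too, to recover retained product.
6. Remove triethylammonium salts by ion exchange or reversed-phase chromatography. Make the hydrochloride if you need better water solubility.
7. Look for material 28 mass units above the target. An N-ethyl methylene appears near 3.2 ppm and a monoester methylene near 3.9 ppm. Take this spectrum after desalting, because triethylammonium resembles N-ethyl. If alkylation persists, use more thiol and a shorter reaction next time.

Then base your dye order on the amount of verified secondary amine you isolate.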